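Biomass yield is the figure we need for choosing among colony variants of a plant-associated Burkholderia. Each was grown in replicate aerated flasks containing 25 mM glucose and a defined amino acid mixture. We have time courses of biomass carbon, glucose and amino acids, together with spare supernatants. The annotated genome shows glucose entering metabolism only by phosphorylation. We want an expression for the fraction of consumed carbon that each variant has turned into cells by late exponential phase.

Base the sugar term of the yield on the fall in glucose plus gluconate, including any 2-ketogluconate. The reason follows from a balance on the medium.

Glucose disappears by two routes. Let U be the amount taken up and X the amount oxidized to extracellular gluconate, both in mmol/L. The glucose concentration G then obeys

G(0) − G(t) = U + X.

We cannot set X to zero from the annotation. Burkholderia with no assigned glucose dehydrogenase can hold roughly three to nine tenths of the supplied glucose outside as gluconate, depending on the variant, and draw on it later.

Let V be gluconate uptake, Z its conversion to 2-ketogluconate, and W the uptake of that product. Gluconate A and 2-ketogluconate K obey

A(t) − A(0) = X − V − Z, and K(t) − K(0) = Z − W.

Defining S = G + A + K cancels both conversions, leaving

S(0) − S(t) = U + V + W.

All three compounds contain six carbons, so the required expression is

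Yield = biomass carbon gained / {6 × [S(0) − S(t)] + other substrate carbon consumed},

with every carbon term in mmol/L. Using glucose alone inflates the denominator by six times the accumulated acids. With 15 mM gluconate present, it charges the cells for 90 mmol/L of unused carbon, making a strong oxidizer look inefficient.

To apply the expression, assay uninoculated medium and supernatants through stationary phase, with close spacing near glucose depletion. Proton NMR with an internal standard can quantify the compounds together. Plot each and their sum against growth, and use replicates to establish whether S has fallen. Add the amino acid carbon removed, calculate each flask's yield, and confirm that it leaves room for respiration and secretion.

The quoted range has limited support and cannot replace these assays. If they show negligible acids throughout growth, the sugar term reduces to six times the glucose loss.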